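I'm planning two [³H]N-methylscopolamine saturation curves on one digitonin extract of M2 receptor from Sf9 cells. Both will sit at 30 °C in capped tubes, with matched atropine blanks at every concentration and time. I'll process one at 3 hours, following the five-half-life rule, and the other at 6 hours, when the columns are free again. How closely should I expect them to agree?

Most people would ask whether nonspecific binding creeps up during the wait, but your matched blanks will subtract that.

What matters more is that you are treating two times as equivalent because both exceed a limit calculated from dissociation. Such a limit describes exchange at an unchanging site. Where a protein also rearranges slowly, the rearrangement sets the waiting time, and samples taken before it finishes are snapshots of different mixtures.

That reasoning alone can't give the direction, but for your preparation it is known. Binding overshoots, peaking at around 20 minutes, and then declines for hours. Expect the 6-hour curve to lie below the 3-hour one. You might naturally decide that the receptor was dying and keep the earlier curve, which is actually the one further from equilibrium. It would inflate the affinity, the capacity or both.

The decline stops well above zero, and binding is unchanged from 9 to 21 hours. The likely explanation is a gradual move of sites to lower affinity, which can go unseen in a single-exponential dissociation curve. So set up both curves in the evening, staggered to suit the columns, and give each about 15 hours. They should then agree within experimental error, with a Kd near 10 nM. Alongside them, run time courses out to 21 hours at, say, 2, 10 and 50 nM. Check that each is flat around your chosen time, and that its final level falls on the separately measured saturation curve.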